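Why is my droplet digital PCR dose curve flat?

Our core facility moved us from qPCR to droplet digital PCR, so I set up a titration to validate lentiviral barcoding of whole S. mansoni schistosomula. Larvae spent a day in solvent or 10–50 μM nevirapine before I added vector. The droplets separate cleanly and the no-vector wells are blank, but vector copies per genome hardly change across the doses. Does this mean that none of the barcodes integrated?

Run a heat-inactivated vector control and pair it with junction sequencing, because those can answer the question that your curve cannot. Intact schistosomula can show full provirus signal under antiretrovirals while carrying integrated vector. That applies to nevirapine, although it needs no activation, as well as to AZT and at least one integrase inhibitor. Counting droplets changes nothing about what happened in the animal, so a roughly flat line is expected.

Start by digesting your stock with DNase. Keep part active, put the rest at 65°C for two hours, and add equal amounts to sibling larvae. Measure early and late reverse transcription products 24–48 hours later. The heated sample should resemble your blanks.

Next, remember that a plain vector count includes unintegrated molecules. Preamplify from the vector to abundant host retrotransposons, using two independent sets of anchors, and quantify with your vector assay. Relative provirus is the preamplified count divided by the count from unamplified DNA at the same dilution. Check that the droplets are not saturated. Active vector should come out well ahead of heated vector.

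Now sequence the boundaries. Accept a read only if it has the vector end and 30 or more host bases that map uniquely at quality 30. Deduplicate, and treat positions within 250 bases as one site. Give a separate total for reads where the long terminal repeat's closing CA abuts worm DNA. These integrase-type joins will probably be a small fraction, and the others could include recombinants or library artifacts.

If heating removes the signal and true junctions turn up, you have evidence of integration. Otherwise, look for residual plasmid or unintegrated DNA. Heating by itself cannot exclude DNA brought in by intact particles.

Finally, label the titration exploratory and try those same stocks on mammalian cells, which checks reagent quality only. The worm evidence is slim and does not exclude slight inhibition, so measure sensitivity directly if you move to adults, dissociated cells or another species.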